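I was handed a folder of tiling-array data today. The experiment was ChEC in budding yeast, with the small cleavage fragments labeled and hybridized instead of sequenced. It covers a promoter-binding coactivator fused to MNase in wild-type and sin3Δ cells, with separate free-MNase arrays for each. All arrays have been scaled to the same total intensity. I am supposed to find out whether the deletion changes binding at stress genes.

The control enzyme's expression and cutting can respond to a deletion, whatever instrument reads the fragments. Equalizing totals won't undo that, so dividing by it could hand me a false binding difference.

I'll check westerns and control profiles first. If the genotypes differ, I'll calculate log2(U/T) within each array, using linear intensity over 500 bp upstream of each transcription start (U) and 500 bp centered on that gene's transcription end (T). Those ends must remain accessible and unbound. Then I'll compare genotypes across the stress genes, scoring free MNase on its own to see whether it stays low and unchanged.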